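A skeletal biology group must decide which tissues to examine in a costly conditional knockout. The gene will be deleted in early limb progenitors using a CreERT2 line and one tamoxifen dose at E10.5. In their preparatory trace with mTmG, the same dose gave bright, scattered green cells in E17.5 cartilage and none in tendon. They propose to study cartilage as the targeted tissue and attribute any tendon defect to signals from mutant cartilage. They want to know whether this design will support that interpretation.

**Question 1. What does the proposed interpretation assume, and why is that unsafe?**

It assumes that no tendon cells descend from progenitors in which the gene was deleted. The trace shows only that switched mTmG was not found there. Under a short pulse, even reporters at one locus can recombine at rates more than tenfold apart, and the brightness of cartilage cells says nothing about that rate. Tendon could belong to the lineage and contain mutant cells, so a supposed signaling effect could be a direct one.

**Question 2. What should the group do before committing to the design?**

Above all, it should repeat the trace with another reporter alongside mTmG. Crossing driver heterozygotes to R26R-EYFP/mTmG mice supplies siblings with either allele under the same maternal dose. In each of several litters, the group should measure labeled cells per live limb cell by flow cytometry and take the EYFP-to-mTmG ratio. Embryos bearing both alleles provide further confirmation if spectral cytometry or dedicated GFP/YFP filters are available.

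Thick confocal sections should then be searched for sparse tendon clusters. Anti-GFP boosts EYFP but also binds GFP, so staining requires single-reporter limbs. The quantity to compare is labeled tendon-marker-positive cells divided by all labeled cells. Any new fate needs independent markers, a check of driver expression at induction, and uninduced controls for leak. EYFP's advantage with Wnt2-CreERT2 rests on little evidence and does not establish which reporter will win here.

**Question 3. How should the outcome change the knockout study?**

If tendon is labeled, it must be treated as potentially targeted, with its labeled fraction giving a minimum lineage contribution. If a sensitive reporter also leaves it blank, an indirect effect becomes more plausible, although some cells always escape marking. Either way, deletion should be assayed in tendon itself, because a reporter ratio cannot predict recombination of another allele.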